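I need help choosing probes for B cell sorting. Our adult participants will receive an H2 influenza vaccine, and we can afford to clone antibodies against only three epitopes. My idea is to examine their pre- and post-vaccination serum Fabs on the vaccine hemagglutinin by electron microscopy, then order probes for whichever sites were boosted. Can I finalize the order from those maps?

Add H1 maps first, or your probes could omit a boosted site. H2 vaccinees can show new Fab binding on H1 hemagglutinin that goes undetected at the same site on H2. Although the evidence is only one epitope from one donor, map both bleeds separately on both proteins and compare dates within each. Record empty H2 sites as undetected, without ruling out boosting. For any new H1-only site, run a quantitative competition assay on H1 with the paired sera. If competition rises, include that site among the candidates for your three probes.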